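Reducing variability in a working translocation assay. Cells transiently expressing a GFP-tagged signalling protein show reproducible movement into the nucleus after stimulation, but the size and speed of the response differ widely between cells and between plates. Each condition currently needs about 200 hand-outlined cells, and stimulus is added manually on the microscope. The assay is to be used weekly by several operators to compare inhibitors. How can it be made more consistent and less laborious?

Make a stable line and automate the outlining. Variable expression is probably your largest source of cell-to-cell spread, because excess protein can saturate transport or retention. Use lentivirus, sort a narrow, low-expressing pool, check that it responds like the endogenous protein, and bank enough vials to replace cultures every ten passages or so.

For comparing inhibitors, I'd move to fixed 96-well plates. Run one live time course to choose the peak time, and a dose response to find the stimulus giving about 80% of maximum. Standardise seeding density, serum lot, starvation and inhibitor preincubation, and keep DMSO constant at around 0.1%. Add prewarmed stimulus by multichannel as a generous volume, such as 50 µl into 100 µl, then fix in 4% formaldehyde in the same order and at the same pace. Letting freshly seeded plates sit for 30 minutes at room temperature reduces edge effects.

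Stain with Hoechst and use CellProfiler to measure the background-subtracted ratio of each nucleus to a surrounding cytoplasmic ring, checking it against your hand-outlined data. Take well medians in triplicate and normalise to unstimulated and stimulated controls on every plate. Include a reference inhibitor to track operators, and aim for a Z′ above 0.5.

If kinetics matter, stay live with a nuclear marker, temperature control and pump-driven addition. If you have a good antibody, staining endogenous protein avoids making the line.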